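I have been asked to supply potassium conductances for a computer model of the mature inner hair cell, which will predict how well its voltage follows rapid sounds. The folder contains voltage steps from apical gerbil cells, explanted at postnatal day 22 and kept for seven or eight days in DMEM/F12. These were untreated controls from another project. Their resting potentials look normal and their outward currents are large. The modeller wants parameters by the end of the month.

Before fitting anything, I need to know whether these cells were still mature. Gerbil cells remain recordable this long, but the medium's roughly 1.1 mM calcium closes most resting transducer channels, removing a depolarising current that maintains maturity. I expect fast BK to have gone by about day 5, leaving the slow delayed rectifier, with immature I_K1 reaching about 100 pA by day 8. Fitting that would make the model too sluggish. Normal resting potentials cannot reassure me, because I_K1 can replace the mature KCNQ4 current with little voltage change.

I will separate the components as follows.

1. I will measure BK near −25 mV, 0.7–1 ms after a step from −84 mV. Mature cells should give nanoamperes.
2. I will subtract that early current from the current at about 160 ms, at the same voltage, to obtain the delayed rectifier.
3. I will measure KCNQ4 current as the peak minus the steady deactivating inward current at −124 mV. Its loss in explants is unconfirmed, so I cannot assume it.
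4. I will seek I_K1 in hyperpolarising steps from −64 mV, where it activates and rectifies inwardly while KCNQ4 deactivates. I will avoid fitting leak at very negative voltages, which would subtract real I_K1.

If these cells have regressed, the mature parameters must come from acute tissue.

Should we need cultured cells too, I will keep apical explants from gerbils aged 18–24 days at 37 °C on collagen-coated coverslips, in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum and ampicillin. Most importantly, I will add roughly 2.2 mM HEDTA and confirm about 40 µM free calcium, which helps preserve BK. Using 40 mM potassium is less effective.

The expected timings rest on few cells, so I will compare acute tissue with equally aged cultures in both media before sending any parameters.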